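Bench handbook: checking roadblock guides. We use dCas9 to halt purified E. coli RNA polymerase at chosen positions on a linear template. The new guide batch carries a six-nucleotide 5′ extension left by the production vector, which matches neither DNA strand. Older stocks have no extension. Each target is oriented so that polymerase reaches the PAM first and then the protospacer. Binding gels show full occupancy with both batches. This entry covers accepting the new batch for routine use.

An unpaired 5′ extension weakens dCas9 when polymerase arrives from the PAM-distal side, probably because the tail helps the RNA–DNA hybrid start peeling. On these templates polymerase meets the PAM-proximal side, where such extensions are not expected to change the block. Use the ordinary acceptance check, and leave the guides as they are.

1. Load dCas9 with each guide and bind it at the usual saturating concentration, because empty templates give full-length RNA without any collision.
2. Run old and new batches side by side with the same chase time, nucleotides and GreB level, so that only the guide differs.
3. Include a reaction without dCas9, which shows that the polymerase is active and marks the run-off band.
4. Quench the reactions and separate the RNA on a denaturing gel. Divide the run-off signal by the sum of run-off and blocked signals, correcting for length if the RNA is body-labelled.
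5. Accept the batch if read-through stays near zero across replicates, as expected in this orientation. If it does not, check guide integrity and dCas9 loading.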